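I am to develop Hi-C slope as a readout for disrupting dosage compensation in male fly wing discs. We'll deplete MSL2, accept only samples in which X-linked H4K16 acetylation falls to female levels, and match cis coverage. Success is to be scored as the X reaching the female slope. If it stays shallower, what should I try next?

Weak depletion is what everyone would suggest, but the acetylation criterion already screens for it.

I'm more doubtful about the target. It assumes that reversing a chemical difference makes two structures equivalent, when only one has a second structure fastened alongside. Any shape that depends on that fastening will stay different.

Depleting MSL2 gives the male X no homolog. In polymer models, lacking one is enough to favour longer-range contacts, probably because the fibre is floppier. I could thus score a successful depletion as partial and waste months on stronger drivers.

My next step would be to estimate a separate endpoint for an unpaired X, since matching reads cannot do that. I'll give a simulated X female chromatin states and run it twice, once tethered to its homolog and once starting apart, with a few hundred trajectories each. I'll add the slope difference over 50–375 kb to the female value as a provisional target. Then I'll check whether the measured residual includes inactive chromatin, as it should if lost pairing is responsible.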